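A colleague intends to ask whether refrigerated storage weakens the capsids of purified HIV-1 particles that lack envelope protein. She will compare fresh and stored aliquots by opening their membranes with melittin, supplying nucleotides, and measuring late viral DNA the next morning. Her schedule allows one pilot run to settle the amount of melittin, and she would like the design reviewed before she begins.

Most people would first pick the dose giving the most DNA. However, below about 2.5 µg/mL melittin, late products can appear without adding the capsid stabilizer IP6, so a productive dose can be a poor reporter of stability. If residual membrane protects those cores, it could also conceal storage damage. Her pilot should test 1, 2.5 and 10 µg/mL, each with and without 40 µM IP6. If dependence is weak, she should first try 10 µg/mL at 50 nM capsid protein. Approve a dose only when synthesis is strong with IP6 and clearly reduced without it.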